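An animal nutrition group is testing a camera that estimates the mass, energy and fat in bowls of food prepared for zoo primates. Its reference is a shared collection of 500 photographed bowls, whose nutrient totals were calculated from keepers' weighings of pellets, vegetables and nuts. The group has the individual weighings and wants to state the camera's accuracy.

Each reference arises by multiplying recorded food weights by their composition and summing. Entering 4,000 g for 40 g of nuts therefore inflates mass, energy and fat together, while the camera still sees a handful.

With a small fraction p of references too high by a large amount E, mean absolute error gains roughly pE, and residual variance gains roughly pE². That single entry would stretch a 25 g standard deviation to about 180 g. Unchecked scoring would make a good camera look erratic.

Hence the weighings need auditing before anyone views predictions. Screen each target's distribution for impossible values, compare each food with its usual ration, and reconcile components with totals. Consult photographs of suspect bowls. Amend only independently supported mistakes and rebuild all their totals, keeping real large feeds and setting aside unrecoverable records. Document every decision.

Then take camera-minus-reference differences under both the shared and amended labels. Report mean absolute error and mean difference ± 1.96 SD for each, with the numbers amended or excluded. How much this collection will change is unknown until that comparison is made.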